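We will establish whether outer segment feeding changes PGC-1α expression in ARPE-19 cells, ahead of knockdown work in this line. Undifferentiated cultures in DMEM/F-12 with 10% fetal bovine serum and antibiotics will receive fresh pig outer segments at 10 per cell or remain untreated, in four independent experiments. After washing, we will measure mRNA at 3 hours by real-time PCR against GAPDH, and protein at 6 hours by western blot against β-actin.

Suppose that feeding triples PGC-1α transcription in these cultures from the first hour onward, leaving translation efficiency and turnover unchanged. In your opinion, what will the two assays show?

How much of a transcriptional increase you see depends on how quickly each pool turns over. With synthesis tripled and decay unchanged, mRNA closes half the remaining gap to threefold with each half-life. Your 3-hour sample allows at least two hours of induction, so a rough half-life of one to two hours gives about 2- to 2.5-fold. Hiding the response would take a half-life of around ten hours or more, which is unlikely for this short-lived transcript. PGC-1α protein is also unstable, with a half-life of roughly half an hour to a few hours, so it should have largely followed by 6 hours.

I also considered whether pig material surviving the wash could inflate your references and mask the rise. Outer segments contain little RNA, and their GAPDH protein is irrelevant to PCR. They carry some actin, but the fraction retained from ten segments per cell should add little to an ARPE-19 cell's own supply. Carryover would have to roughly double either reference to erase the effect, which is implausible with a reasonably clean preparation.

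I expect both assays to show an increase over untreated cultures. As rough estimates, PGC-1α mRNA relative to GAPDH should be up two- to threefold at 3 hours, and protein relative to β-actin about twofold or somewhat more at 6 hours. Values a little below threefold would simply reflect the approach to a new steady state, and your time points should provide a usable baseline for the knockdown work.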